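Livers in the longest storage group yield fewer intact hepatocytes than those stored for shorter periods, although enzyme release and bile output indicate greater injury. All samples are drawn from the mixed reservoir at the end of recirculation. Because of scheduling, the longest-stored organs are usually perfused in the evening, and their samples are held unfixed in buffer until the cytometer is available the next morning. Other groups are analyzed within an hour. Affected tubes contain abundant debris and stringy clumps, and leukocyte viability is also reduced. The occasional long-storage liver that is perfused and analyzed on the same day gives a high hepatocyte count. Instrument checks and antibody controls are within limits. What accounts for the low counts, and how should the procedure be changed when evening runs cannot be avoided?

The low counts almost certainly reflect cells disintegrating during the unfixed overnight hold. Injured hepatocytes lyse and release DNA, which forms stringy clumps that trap more cells. Reduced leukocyte viability and high counts in same-day runs both support this.

For evening runs, stain and fix before leaving. Sample the mixed reservoir, pellet gently, and apply a fixable viability dye and surface antibodies. Wash, fix in 1 to 2% methanol-free formaldehyde for 15 to 20 minutes, wash again, and store dark at 4 °C in buffer with 1% BSA. Add counting beads just before acquisition. Propidium iodide and 7-AAD are unsuitable because they redistribute after fixation. An immediate hemocytometer count provides a useful check on recovery.

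Validate this by splitting three or four samples, including long-storage ones, between immediate analysis and overnight holding after fixation. Recheck the gates, since fixation alters scatter and some fluorophores. If counts agree, process every group this way and spread evening slots across groups. Otherwise, use the immediate manual count throughout, or shift procurement so storage ends in the morning.

Existing overnight counts should be excluded from the comparison, with the reason reported, although enzyme and bile data remain usable. DNase or filtering may clear the clumps but cannot recover lysed cells.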